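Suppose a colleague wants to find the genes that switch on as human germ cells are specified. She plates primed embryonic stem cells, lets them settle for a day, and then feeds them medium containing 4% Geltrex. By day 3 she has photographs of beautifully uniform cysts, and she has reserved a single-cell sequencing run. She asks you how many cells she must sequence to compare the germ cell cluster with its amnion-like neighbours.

Have her replate and add the Geltrex two hours after seeding. Her comparison needs both populations, and waiting a day produces epiblast-like or amniotic tissue with no germ cell cluster to find. Sequencing more cells cannot recover a lineage that never formed. An early overlay gives untidy, mixed cysts in which amnion-like cells induce germ cell fate next door.

She should seed 30,000 cells per square centimetre on a 1% Geltrex coat, in mTeSR with 10 µM Y-27632. At two hours she changes to cold-mixed 4% Geltrex in that same medium. Notice that the ROCK inhibitor stays in. She drops it 24 hours after seeding and renews the overlay daily. We know this window only approximately, so she should check her line at 2, 12 and 24 hours.

Now we can answer her question. She stains a sister well for TFAP2C, SOX17 and NANOG on day 3, then divides the number of germ cell-like cells she wants by the triple-positive fraction. At a few percent, capturing a few hundred takes around ten thousand cells.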